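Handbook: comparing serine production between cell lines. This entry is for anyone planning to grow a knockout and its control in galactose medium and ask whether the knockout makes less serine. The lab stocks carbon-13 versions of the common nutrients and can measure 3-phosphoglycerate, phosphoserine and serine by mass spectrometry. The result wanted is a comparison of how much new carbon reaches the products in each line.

1. Keep the cultures on galactose, since growth on glucose can mask a defect.
2. Spike in [U-¹³C₆]glucose for 10 or 30 minutes, piloting the dose. In HAP1 cells, this labels 3-phosphoglycerate better than daylong glutamine labeling does.
3. Correct for natural abundance and calculate M+3/(sum of M+0 through M+3), so that different pool sizes are comparable.
4. For NAXD knockout HAP1 cells, read lower product labeling as the block. Elsewhere, first confirm that 3-phosphoglycerate labels well and equally and that product labeling agrees with unpulsed pools, then compare the lines.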